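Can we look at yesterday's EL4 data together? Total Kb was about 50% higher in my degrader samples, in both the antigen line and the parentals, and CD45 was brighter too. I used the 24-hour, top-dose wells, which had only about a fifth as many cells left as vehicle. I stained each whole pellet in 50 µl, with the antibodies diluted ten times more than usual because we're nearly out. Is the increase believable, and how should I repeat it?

I wouldn't believe it yet. At a tenth of the usual concentration, the antibodies were probably limiting, so the wells with a fifth as many cells had more antibody per cell. Brighter CD45 fits that, and the parental result says it doesn't depend on your antigen.

Losing that many cells also suggests toxicity or arrest, and dying or enlarged cells can stain more brightly. In yesterday's files, gate tightly on live singlets and compare Kb at matched forward scatter. Dividing by CD45 won't reliably rescue the numbers.

For the repeat, count and stain equal numbers of live cells, say 100,000 in 50 µl, at the usual titrated concentration, with Fc block and a viability dye, for 30 minutes on ice. Include both lines, a short dose series and a 4 to 6 hour point before cells are lost. To save antibody, drop CD45 and use 50,000 cells in 25 µl. Alternatively, label one group with a cell tracing dye and stain treated and vehicle cells in the same tube, so they share the antibody.

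The quickest check is to stain vehicle cells at both cell numbers with yesterday's dilution. If the sparse sample is about 50% brighter, you have your explanation. If the increase survives proper staining in both lines, treat it as a general drug or stress effect.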